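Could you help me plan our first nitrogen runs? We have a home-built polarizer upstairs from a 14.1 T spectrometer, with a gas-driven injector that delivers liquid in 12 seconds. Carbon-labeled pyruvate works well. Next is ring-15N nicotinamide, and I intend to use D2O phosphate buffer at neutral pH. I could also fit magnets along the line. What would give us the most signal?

Change the solvent before building anything. Between floors, neutral nicotinamide will relax with a ring T1 of only a few seconds, and neither D2O nor magnets are likely to rescue it.

1. Use normal water with 40 mM Tris, 0.2 g/L EDTA and around 0.15 M NaOH, titrated to pH 13. You need no protective additive or line magnets. Skip deuteration even here, because it can shorten T1 and reduce polarization.
2. Check that your injector tolerates alkali, then collect a dummy shot and make sure it reads pH 12–13. This matters most. Do not settle for pH 8 because the pKa is 3.35, as the lifetime goes on improving well above that.
3. Put base only in the dissolution solvent. Hydrolysis is slight during delivery but would spoil a stock.
4. Acquire directly in the alkaline solution, looking near 300 ppm. If you see nothing, recheck pH first.

This advice rests on sparse evidence, and not every group finds the same. Compare delivered signal at pH 7, 9 and 13 on your own line.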